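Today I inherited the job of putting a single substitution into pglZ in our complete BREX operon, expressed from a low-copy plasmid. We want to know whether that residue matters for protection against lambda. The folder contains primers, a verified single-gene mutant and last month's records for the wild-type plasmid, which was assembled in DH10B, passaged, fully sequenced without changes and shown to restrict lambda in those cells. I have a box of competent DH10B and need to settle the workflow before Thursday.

With a whole, expressed defence operon, my first question is whether the cells receiving the assembly can live with it. Where they cannot, the colonies that grow may all carry inactivated copies, and an innocent substitution then looks disabling. That would concern me with an untested strain, or with one that kept returning differently damaged clones.

Last month's records answer the question. This very operon was recovered intact in DH10B, stayed intact through passage and restricted phage there. DH10B is a proven host for it, so I have no reason to find another strain or compare several.

I will proceed in the ordinary way. I will amplify the mutant pglZ and two overlapping pieces covering the remaining plasmid, gel-purify them, assemble them and transform the DH10B I already have. A few colonies will go for routine whole-plasmid sequencing. Then I will titre lambda on a correct clone beside wild type, empty vector and a pglZ deletion, in three biological replicates, and report the empty-vector titre divided by each test titre.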